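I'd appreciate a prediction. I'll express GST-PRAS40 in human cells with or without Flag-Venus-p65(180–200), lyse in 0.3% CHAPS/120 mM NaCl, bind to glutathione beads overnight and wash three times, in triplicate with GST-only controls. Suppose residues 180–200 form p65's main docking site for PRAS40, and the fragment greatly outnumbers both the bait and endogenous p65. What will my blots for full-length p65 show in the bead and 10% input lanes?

Venus is about 27 kDa, roughly ten times the mass of your 21-residue fragment, so it is natural to wonder whether the tag could do the blocking. To act independently, it would have to bind PRAS40 or p65 itself, and there is little reason to expect that of a soluble fluorescent protein. Its bulk could add some obstruction once the fragment has docked on PRAS40, but that still depends on the fragment binding and pushes the result in the same direction. It doesn't change the prediction.

In the bead lanes, GST-PRAS40 without the fragment should bring down a clear full-length p65 band. With the fragment, that band should be much weaker in all three replicates, because the excess competitor occupies most of the bait's docking sites. A faint band may remain through secondary contacts or incomplete occupancy, with the exact reduction depending on the relative affinities. The competitor stays in the lysate throughout the overnight binding, and free p65 is washed away along with it, so there is little opportunity for the complex to recover. GST-only lanes should show little or no p65, and GST-PRAS40 recovery should be similar with and without the fragment.

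The 10% inputs should show about equal p65 in every condition, since competition changes what p65 is bound to while leaving its total amount alone. The fusion runs near 30 kDa, well clear of the 65 kDa band you are scoring.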